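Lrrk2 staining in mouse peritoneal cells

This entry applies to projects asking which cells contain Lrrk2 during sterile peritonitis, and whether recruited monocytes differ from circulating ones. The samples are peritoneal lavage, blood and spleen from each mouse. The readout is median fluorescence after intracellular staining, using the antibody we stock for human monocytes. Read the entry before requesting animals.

The fluorescence of a stained cell combines antibody bound to Lrrk2 with autofluorescence and nonspecific binding. Human monocytes have enough target to stand out. Mouse macrophages, at least in culture, have about one-fifth as much as human macrophages, so wild types may look like knockouts even with a good clone.

1. Request BAC transgenics (JAX 012466) as the measurement animals. This choice matters most, because overexpressing unmutated mouse Lrrk2 from its own promoter raises macrophages to near human levels. Include knockouts in every run to define background, and a few nontransgenic littermates to test native detection.

2. Optimize on spleen, where cells are plentiful. Stain surface markers, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2 for the widest separation of transgenic from knockout live CD45-positive, CD11b-positive cells. If littermates alone fail to separate, native protein is below detection. If transgenics also fail, troubleshoot the stain.

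3. Recruit monocytes with the approved peritonitis procedure, because the resting cavity holds few. Include saline controls, and collect blood along with the lavage.

4. Gate CD11b-positive cells, exclude Ly6G-positive neutrophils, and distinguish resident macrophages from infiltrates. Retain Ly6C-negative as well as Ly6C-positive infiltrates, since in inflamed brain the negative subset can carry the most Lrrk2.

5. Calculate specific signal as the transgenic median minus the knockout median for the same population and tissue, processed in parallel. Matching matters because background varies between cell types.

6. Check for signal in monocytes and little or none in T cells, which supports specificity. Compare lavage with the same mouse's blood to see whether recruited cells have more.

7. Report the values as overexpression, which may alter cell behavior. A negative stain does not establish absence, so immunoblot sorted or cultured cells when native amounts matter.

Evidence for this approach is slim and does not cover lavage. Verify separation from knockouts in a pilot before committing a cohort, and do the same for any amplified stain.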